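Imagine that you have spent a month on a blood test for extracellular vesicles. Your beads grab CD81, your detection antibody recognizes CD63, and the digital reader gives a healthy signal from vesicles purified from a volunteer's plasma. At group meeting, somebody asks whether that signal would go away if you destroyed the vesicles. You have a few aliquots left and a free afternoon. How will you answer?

Most of you would reach for the Tween-20. But ask yourselves what the reader actually counts. It counts two proteins traveling together. Snap a fruit-and-nut bar into three, and you may well have three pieces with both fruit and nuts. That is probably why 15% Tween-20 can push the signal up nearly threefold. You need crumbs so fine that hardly any contain both.

So leave out the detergent and sonicate for about 20 minutes, with cooling. On an unfamiliar sonicator, take matched aliquots through 0, 5, 10, 20 and 30 minutes. Load equal amounts, include a blank, and record average enzymes per bead. Divide treated minus blank by untreated minus blank, and you have the fraction remaining. Your control is the shortest treatment that reaches a plateau near zero. If you can, measure each protein alone too, to show that you haven't simply wrecked the epitopes.

The evidence here is slim, and the fragments are inferred, so test both treatments with your own antibodies and vesicles.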